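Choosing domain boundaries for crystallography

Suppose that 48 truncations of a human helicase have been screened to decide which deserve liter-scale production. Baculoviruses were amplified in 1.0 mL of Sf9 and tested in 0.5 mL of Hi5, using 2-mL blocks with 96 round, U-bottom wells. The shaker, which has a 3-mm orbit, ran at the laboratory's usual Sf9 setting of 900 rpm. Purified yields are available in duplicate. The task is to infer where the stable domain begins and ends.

Boundaries drawn straight from these yields could exclude good constructs whose cells merely sank. In this geometry, insect cells need about 1,200 rpm. At 900 rpm, Hi5 are liable to settle, and so are Sf9 once infection enlarges them. Sinking speed follows diameter squared, so a cell 25% wider falls about 1.6 times faster. A setting that grows healthy Sf9 well therefore vouches for neither the expression cultures nor the virus stocks.

Repeat the screen from amplification onward at 1,200 rpm, without slowing after infection. Use a breathable seal, 27 °C and about 70% humidity, and limit each incubation to about four days. Check suspension in both Hi5 and swollen Sf9 by looking for sediment as soon as the shaker stops and counting the upper liquid before and after resuspension. A rise in the count reveals settling.

The recommended speed rests on one laboratory's experience, and losses below it have not been quantified, so the old yields cannot be corrected by calculation. Compare titers and yields with flask controls, then assign boundaries from the repeat.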